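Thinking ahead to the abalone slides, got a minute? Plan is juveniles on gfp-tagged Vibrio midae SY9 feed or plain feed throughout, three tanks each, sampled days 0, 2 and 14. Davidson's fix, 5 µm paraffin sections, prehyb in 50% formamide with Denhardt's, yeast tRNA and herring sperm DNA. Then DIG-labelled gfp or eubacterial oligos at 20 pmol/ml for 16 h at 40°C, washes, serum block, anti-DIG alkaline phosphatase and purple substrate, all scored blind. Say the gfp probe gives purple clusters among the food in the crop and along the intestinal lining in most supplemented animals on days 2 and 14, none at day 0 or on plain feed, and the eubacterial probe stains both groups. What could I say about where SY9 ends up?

My first question is whether purple really means probe bound to its target. Food particles and mucus can trap probe or antibody, and gut lining can have its own alkaline phosphatase. To explain this pattern, though, that background would have to appear only in supplemented animals. Plain-fed and day 0 animals supply the same tissue, the plain-fed ones have food in the gut, and all get the same reagents, yet they are blank. Their eubacterial staining shows that those sections can hybridise, so the negatives are meaningful. Bacterial phosphatase carried in with the supplement is also unlikely to survive Davidson's fixative and paraffin processing well enough to matter. A no-probe section from a supplemented animal would be a cheap confirmation, but I don't expect it to change the reading.

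Then I wonder how much location tells me about residence. The animals keep eating SY9, so signal on day 14 could come from the latest meal, and hybridisation can detect recently dead cells too. Continuous intake could easily supply all of that signal. This limits a claim of colonisation, but leaves the localisation intact.

I'd say that tagged SY9 is detected among food in the crop and along the intestinal lining in most supplemented animals, by day 2 and again at day 14 of continuous feeding. I'd describe it as associated with the lining, without claiming attachment or growth. To show that it lives and persists there, I'd switch animals to plain feed and follow them with staining and selective culture after the gut has cleared.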